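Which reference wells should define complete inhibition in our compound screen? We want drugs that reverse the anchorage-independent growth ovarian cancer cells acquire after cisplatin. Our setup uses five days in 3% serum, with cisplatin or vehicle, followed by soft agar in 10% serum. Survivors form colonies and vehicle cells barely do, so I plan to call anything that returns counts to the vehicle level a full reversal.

That cutoff could select compounds that block the line's ordinary growth and mislabel them as reversing an acquired trait. Low-serum preculture can push parental colony counts toward zero despite full serum in the agar. Support comes from a single line, so check yours before screening. Plate equal viable numbers of survivors, 3% vehicle cells, and vehicle cells precultured in 10%. If survivors outperform only the 3% group, cisplatin may be maintaining or restoring existing growth, leaving no new trait to reverse. In that case, keep both controls and redefine your hits.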